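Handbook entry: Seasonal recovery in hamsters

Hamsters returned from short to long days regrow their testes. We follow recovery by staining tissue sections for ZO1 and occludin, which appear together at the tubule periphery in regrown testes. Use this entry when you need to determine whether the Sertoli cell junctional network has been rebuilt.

1. Record only protein position from sections. They show the network edge-on, where unjoined fragments can resemble a finished mesh.
2. Fix freshly teased tubules whole and stain for ZO1, so that complete cell borders remain available for inspection.
3. Project confocal stacks taken from the surface, leaving out the far wall because it can obscure breaks.
4. Call the network continuous only if the outlines connect. Require that pattern in long-day controls stained alongside, since this mouse procedure needs validation in hamsters.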